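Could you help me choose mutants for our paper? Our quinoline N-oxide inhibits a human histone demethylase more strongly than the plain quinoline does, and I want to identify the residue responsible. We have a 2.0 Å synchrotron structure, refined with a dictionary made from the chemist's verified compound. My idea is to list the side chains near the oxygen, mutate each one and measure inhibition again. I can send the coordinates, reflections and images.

Before ordering primers, check that the oxygen is where the dictionary put it. In this compound class it can transfer from nitrogen to carbon, apparently during collection, so a verified stock may become a 2-quinolone in the crystal. There is too little evidence to say how often.

Start with a simulated-annealing omit map, leaving out the ligand and surrounding waters. Exclude a ring flip, then see which atom holds the oxygen. Against your current model, a negative oxygen peak plus a positive peak 1.2–1.4 Å from an adjoining carbon suggests transfer. Without the positive peak, suspect loss.

If transfer is credible, refine each isomer the same way with its own restraints. Compare nearby difference density, oxygen B-factors and hydrogen bonds. Deposit the supported species and report what you added.

If the N-oxide holds up, proceed with your mutants. If you find the quinolone, its oxygen contacts cannot explain your inhibitor's potency and could send you to the wrong residues. If the map cannot tell, keep the N-oxide, disclose the ambiguity and treat the mutants as exploratory.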